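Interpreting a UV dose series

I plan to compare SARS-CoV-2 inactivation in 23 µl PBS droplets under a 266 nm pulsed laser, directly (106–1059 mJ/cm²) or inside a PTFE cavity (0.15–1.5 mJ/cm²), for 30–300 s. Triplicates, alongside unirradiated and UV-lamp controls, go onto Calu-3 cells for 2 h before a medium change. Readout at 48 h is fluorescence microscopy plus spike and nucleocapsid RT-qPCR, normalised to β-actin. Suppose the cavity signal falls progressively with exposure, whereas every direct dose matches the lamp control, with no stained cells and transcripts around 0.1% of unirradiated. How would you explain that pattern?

The lowest direct dose is about 70 times the highest cavity dose, and a further tenfold increase changes nothing. Together with the match to the lamp control, that points to the assay's floor. The remaining 0.1% is most plausibly leftover inoculum RNA, since short PCR targets can survive UV damage that abolishes infectivity.

Could surviving virus be hiding there? Calu-3 cells support several replication cycles in 48 h, so appreciable survival should produce stained cells and extra RNA, especially at the lowest direct dose. You see neither. Rare survivors below detection would matter for a sterility claim, but would not alter this explanation.

Every direct dose therefore inactivated the virus to the detection limit, while the much lower cavity doses fall in the range where inactivation is still partial and increases with exposure. PTFE reflects UV diffusely, sending light through the droplet repeatedly, which helps small nominal doses work. To quantify that advantage, you would extend the direct series down into the cavity's dose range.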